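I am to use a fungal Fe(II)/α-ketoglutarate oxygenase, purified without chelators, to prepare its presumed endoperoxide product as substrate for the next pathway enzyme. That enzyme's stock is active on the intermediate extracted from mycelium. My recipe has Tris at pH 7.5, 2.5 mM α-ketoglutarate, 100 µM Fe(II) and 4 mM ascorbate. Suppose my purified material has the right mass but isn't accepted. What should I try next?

Anyone would first blame a dead second enzyme, but it works on the natural intermediate. What bothers me is leaving a delicate molecule for hours with surplus reagent. A surplus tends to find other targets, and the by-products can pass a crude identity test. Maleimide dye does this when a protein's intended cysteine is blocked: given long enough, it attaches to amines, and the protein still fluoresces.

My surplus is unbound iron, kept reduced by ascorbate. It can probably open the peroxide and leave an isomer, so I could be supplying the wrong compound and doubting a correct pathway.

I'll therefore repeat the preparation with no iron added, letting about 10 µM enzyme work with the metal it brings through purification. The 100 µM recipe becomes a small comparison tube. After quenching without acid, I'll run both beside the mycelial intermediate. If I'm right, the unsupplemented product should match its retention time, and that is the reaction to scale up. If nothing turns over, I'll load the enzyme with iron and desalt it.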